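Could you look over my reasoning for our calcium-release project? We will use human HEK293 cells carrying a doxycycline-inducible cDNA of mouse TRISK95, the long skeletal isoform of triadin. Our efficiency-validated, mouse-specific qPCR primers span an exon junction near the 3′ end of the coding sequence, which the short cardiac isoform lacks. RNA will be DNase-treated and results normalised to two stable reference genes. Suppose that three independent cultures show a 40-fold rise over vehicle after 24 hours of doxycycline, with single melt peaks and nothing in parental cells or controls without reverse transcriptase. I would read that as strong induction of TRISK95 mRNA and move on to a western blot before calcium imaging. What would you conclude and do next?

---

Your reading depends on the amplified material being RNA from the transgene, so I would start with what else those primers could see. A cDNA already has its exons joined, which means junction-spanning primers will amplify the construct's DNA perfectly well. However, you treat with DNase, and your controls without reverse transcriptase are blank, so DNA carryover does not explain the signal.

Human triadin or an unrelated product is another candidate. Mouse-specific primers, negative parental cells and single melt peaks together leave little room for either. Confusion with the cardiac isoform also fails, because it lacks your target and you supplied only the long cDNA. A short amplicon cannot establish that the whole message is intact, but its position shows that transcription reaches nearly the end of the coding sequence, and the western will test the product's size.

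Doxycycline has effects beyond switching on the promoter, including inhibition of mitochondrial translation. Could it distort your normalisation? With two stable reference genes, validated efficiency and three independent cultures, a general metabolic effect is not a believable source of a 40-fold rise.

The vehicle cells also carry the construct, and inducible promoters commonly leak a little. A measurable baseline in those cells, with nothing in the parental line, fits that behaviour. If the baseline is very low, the exact fold change may be imprecise, but the induction remains large. The ratio also says nothing about how much protein accumulates, and you are not claiming that it does.

That leaves the possibility that a muscle membrane protein is poorly made or unstable in HEK293 cells. This would not undermine a conclusion about mRNA, and it is precisely what your next experiment addresses before you invest in imaging.

On those results, I would conclude with high confidence that doxycycline strongly induces TRISK95 mRNA. Your reasoning holds, so move on to the western blot as planned.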